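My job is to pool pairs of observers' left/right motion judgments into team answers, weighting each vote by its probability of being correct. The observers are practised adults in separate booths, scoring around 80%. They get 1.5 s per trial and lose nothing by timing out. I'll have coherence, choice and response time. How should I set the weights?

Each vote is cast against a clock that the voter knows. Under those conditions people probably grow less demanding about evidence as time drains away, so a late answer may carry hardly any information. Weights from a constant-threshold model would overvalue it, and a last-moment guess could overrule a partner's better judgment.

Unpenalized windows can yield almost no timeouts, with accuracy tapering to about chance at the limit, even at the easier coherences. Reports from different labs conflict, so I'll check our observers. I'll tally timeouts, fit each person's accuracy against response time with a piecewise logistic curve for each coherence, and evaluate it at 1.5 s. The slowest bin would flatter them, since it includes earlier answers. I'll use the fitted log odds as weights, letting them shrink to zero if accuracy reaches 50%.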